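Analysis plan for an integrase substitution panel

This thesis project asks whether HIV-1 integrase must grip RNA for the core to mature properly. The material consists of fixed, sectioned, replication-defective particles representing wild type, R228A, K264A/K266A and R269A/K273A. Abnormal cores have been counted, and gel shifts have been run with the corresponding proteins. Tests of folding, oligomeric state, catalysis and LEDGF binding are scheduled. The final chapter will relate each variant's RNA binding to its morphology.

Decision rule. A variant will support an RNA-specific explanation only if it loses RNA binding and retains roughly wild-type binding to INI1/SMARCB1. This host protein uses the same residues of the C-terminal domain (CTD) as RNA does. The scheduled tests will proceed, but they cannot detect its loss. W235E, for example, keeps LEDGF binding while losing nearly all INI1 binding.

Reagents. We will purify GST-CTD variants and His-SUMO-tagged INI1 residues 183–304, since a fragment ending at 265 binds poorly. W235F, which binds both partners, and W235E, which loses both, will join the panel.

Primary measurement. Matched Alpha assays will use the INI1 fragment or biotinylated TAR at subsaturating concentrations chosen from wild-type titrations. NaCl will be about 100 mM, because 500 mM would preferentially suppress RNA binding. For each partner, we will report (mutant − background)/(wild type − background), assessing retention against replicate variation and W235F.

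Competition. TAR will be titrated against INI1 binding to wild-type CTD, and the reverse. Four-parameter fits should yield comparable IC50 values, which will not be treated as affinities. An unrelated stem-loop should compete little.

Confirmation. Pull-downs will use full-length integrase. INI1 loss has cellular support for R269A/K273A, but only isolated-domain support for K264A/K266A. Later, equal amounts of banked particles will be immunoblotted for INI1, with R228A expected to lack it.

Reporting. We anticipate that both double mutants will lose the two interactions to a similar degree, and that no panel member will meet the rule. Their abnormal cores will then be ascribed to disruption of a shared surface, with the responsible partner unresolved. Other partners remain possible, given that W235E also weakens SAP18 binding. We will not use INI1 removal as a tiebreaker, since it compromises particle production. An RNA-specific conclusion will require a variant that separates the functions, or independent evidence.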